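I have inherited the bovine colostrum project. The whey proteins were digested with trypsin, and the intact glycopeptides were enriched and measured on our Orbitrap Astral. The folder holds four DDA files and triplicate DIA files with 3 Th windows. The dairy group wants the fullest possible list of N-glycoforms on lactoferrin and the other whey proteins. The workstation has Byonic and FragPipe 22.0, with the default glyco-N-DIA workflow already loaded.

My instinct is to build a DDA library, but what would reach it? This workflow exports only glycans with UniMod identifiers, so I could lose nearly half my identifications. Extra injections or a longer bovine glycan list would meet the same filter.

Since they want an inventory, I can search the DIA files directly in Byonic, which calculates precursor mass and charge from MS1. I will allow two precursors per scan, set 10 ppm precursor and 20 ppm fragment tolerances, filter each run to a 1% false discovery rate and keep hits that recur across replicates.

Could I stay in FragPipe? MSFragger reading DIA as DDA would probably find almost nothing, and DIA-Umpire might give a quarter of Byonic's depth. Those expectations rest on limited plasma evidence, so I will check the export loss in colostrum by dividing unique peptide-glycan pairs exported by pairs identified.

Byonic's peptide-level error control does not validate glycans. For lactoferrin, I must inspect Y ions and monoisotopic peaks, since two fucoses and one sialic acid lie only 1.02 Da apart.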